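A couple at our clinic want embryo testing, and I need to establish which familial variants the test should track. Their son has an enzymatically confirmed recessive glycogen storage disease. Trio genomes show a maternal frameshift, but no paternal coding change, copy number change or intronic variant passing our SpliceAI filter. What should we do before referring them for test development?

First revisit the paternal allele without that filter. A disrupted branchpoint may score low or zero, so even a permissive threshold can hide it. Compare the rare paternal variants with both measured and predicted branchpoints, retaining substitutions or deletions at those sites or the two bases before them. Prioritize motif loss and changes at the branchpoint or −2. Additionally, pick out any acceptor dinucleotide created between the branchpoint and the usual acceptor. Assay both kinds in the son's RNA. Abnormal splicing still needs clinical classification before a variant guides embryo selection.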